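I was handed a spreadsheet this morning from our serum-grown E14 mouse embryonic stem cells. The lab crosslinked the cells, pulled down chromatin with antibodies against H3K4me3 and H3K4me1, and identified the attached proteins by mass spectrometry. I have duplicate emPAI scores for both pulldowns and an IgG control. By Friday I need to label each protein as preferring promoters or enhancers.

I can call promoters from higher H3K4me3 scores and enhancers from higher H3K4me1, but those scores reflect all the chromatin a protein occupies, wherever its peaks are annotated. Polycomb spreads around weakly active promoters, where both marks are similarly low. I should therefore expect near ties, with Suz12, Ezh2, Jarid2 and Mtf2 tipping falsely toward enhancers. I will record each H3K4me3/H3K4me1 ratio and flag every PRC1 and PRC2 subunit by name as unreliable, whichever side wins. Matching duplicates cannot clear them, because both sample the same chromatin.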